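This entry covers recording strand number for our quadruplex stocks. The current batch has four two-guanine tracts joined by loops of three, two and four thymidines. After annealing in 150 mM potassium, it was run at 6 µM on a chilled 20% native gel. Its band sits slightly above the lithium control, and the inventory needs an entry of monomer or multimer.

Leave the entry unassigned until you have tested it, because loop topology can slow a two-tetrad monomer into the multimer zone.

1. Check imino NMR shifts, since monomers show several above 12.0 ppm and multimers fall mostly below 11.7.
2. Exchange into D2O, which erases monomer signals immediately but spares buried multimer tetrads overnight.
3. Melt and cool near 6 µM (295 nm, 0.2°C per minute), because hysteresis suggests multimers.
4. Dilute DNA and potassium tenfold, separately, because monomer peaks gain relative intensity.
5. Record concentrations, because multimers in concentrated NMR samples may be negligible on gels.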